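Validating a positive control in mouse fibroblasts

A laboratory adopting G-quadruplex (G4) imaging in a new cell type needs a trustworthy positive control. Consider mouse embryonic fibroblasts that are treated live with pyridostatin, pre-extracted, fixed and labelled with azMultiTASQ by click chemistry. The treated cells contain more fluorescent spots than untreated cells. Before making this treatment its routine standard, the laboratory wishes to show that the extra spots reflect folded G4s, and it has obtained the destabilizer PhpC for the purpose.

Give PhpC its own baseline, and measure how far pyridostatin raises the count above it. Although PhpC destabilizes G4s, it can increase foci in this preparation, by roughly half in the nucleus and four- to fivefold in the cytoplasm. The reason is unknown. Cells given both compounds may consequently show as many spots as cells given pyridostatin alone, even when the response to pyridostatin has been greatly weakened.

The procedure has five steps.

1. In every independent experiment, set up vehicle (V), pyridostatin (L), PhpC (P) and combined (PL) cultures.
2. Give P and PL 20 µM PhpC. One hour later, add pyridostatin to L and PL, and incubate for four hours. Begin at 2 µM and settle on the lowest subtoxic dose that gives a dependable rise, because PhpC binds weakly and competes best when it arrives first.
3. Pre-extract and fix the cells, apply 20 µM azMultiTASQ for one hour, and click on the dye.
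4. Score the nucleus and cytoplasm separately, omitting nucleoli and holding thresholds constant within the experiment. Trace faint cells by hand.
5. From each experiment's mean counts, obtain R = (PL/P)/(L/V), and test log R against zero across experiments.

Suppression requires a clear response in L/V together with R below one. Since a high baseline compresses fold changes, verify that PL − P is also less than L − V and that crowding has not capped the counts. State P/V as a separate result. Failure to find a significant difference between PL and P is insufficient evidence.

For confirmation, apply the same design to γH2AX, which PhpC alone is not expected to alter. This may require about 10 µM pyridostatin.

Support for the assay is limited, and fibroblasts may behave differently from cancer cells. With BG4, N-TASQ or QUMA-1, PhpC can lower the signal, so its baseline must be established in each new system.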